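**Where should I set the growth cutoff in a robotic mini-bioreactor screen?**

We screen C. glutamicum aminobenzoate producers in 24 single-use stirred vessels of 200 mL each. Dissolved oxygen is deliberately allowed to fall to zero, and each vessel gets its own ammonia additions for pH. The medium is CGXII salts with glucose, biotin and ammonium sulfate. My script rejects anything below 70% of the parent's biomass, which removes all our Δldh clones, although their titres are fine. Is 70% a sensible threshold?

**Best answer**

Suspend the cutoff and test urea, which your recipe lacks. Without it, an oxygen-limited Δldh strain can reach only about half the parent's biomass, yet grow about as well as the parent once it is added. Your script may be discarding the eventual winner.

Small vessels share a feature of big ones: the pH controller is also a nitrogen feed. Clones that make little acid get little ammonia. Urea also releases CO2, which might help them regenerate NAD+ by making succinate, so an adequate ammonium budget does not settle the matter.

1. Rerank your existing data by titre divided by dry biomass at the same hour. Keep absolute titre beside it, since tiny biomass flatters the ratio. Reject poor growers that make almost nothing.
2. Assign twelve vessels to the parent and your best Δldh clone, each in triplicate with and without 5 g/L filter-sterilised urea. Leave the ammonium sulfate in, and load acid because pH may rise early.
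3. Disable any oxygen cascade and fix stirring, gas flow and fill volume. Vessels reading zero can still receive different amounts of oxygen.
4. Export the ammonia totals and measure residual ammonium, organic acids and amino acids. Cross-check dosed nitrogen in g/L as 14 × (lactate + acetate + 2 × succinate), using mol/L for the acids.
5. Call it a rescue if growth and glucose uptake approach the parent's while production stays ahead. Recheck succinate and acetate, which may be higher than in the parent.
6. Take clone and parent into fed-batch in that same medium. Select on titre, yield and volumetric productivity, expecting a smaller margin than in step 1.

Support for this comes from just one product and background, and the dose is not optimised, so step 2 is your own check. Spare vessels could probe the unproven mechanism with equivalent ammonium and bicarbonate added separately.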